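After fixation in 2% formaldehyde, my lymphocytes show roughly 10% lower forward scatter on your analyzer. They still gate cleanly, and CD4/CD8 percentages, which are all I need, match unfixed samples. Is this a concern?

No, a drop of about 10% in forward scatter is normal after formaldehyde fixation, which slightly changes cell size and refractive index. With clean gates and matching CD4/CD8 percentages, you can carry on.

Set your scatter gate on fixed cells and check that the forward scatter threshold isn't clipping the smallest lymphocytes. If samples will wait overnight, wash out the fixative after 15 to 30 minutes and store them in buffer at 4°C in the dark, since prolonged exposure can degrade tandem dyes.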